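The standard buffer for T7 RNA polymerase has a pH just under 8. Related RNA-making enzymes are routinely screened in it, although some work best near 6.5 and so look feebler than they are.

The repair enzyme APE1 barely cuts peptide-bearing DNA damage in its usual buffer. With less magnesium and slight acidity, it slowly cuts those apparently resistant sites, for reasons unknown. In both cases, an inherited condition helps decide the verdict.

Exercise.

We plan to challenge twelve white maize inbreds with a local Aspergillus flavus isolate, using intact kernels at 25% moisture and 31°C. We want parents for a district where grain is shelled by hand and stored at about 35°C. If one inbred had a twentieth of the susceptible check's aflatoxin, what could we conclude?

Solution. The inbreds, like the polymerases, meet only one condition, although each may respond differently to changing it. Temperature corresponds to the buffer, and the clean inbred to the uncut DNA, whose resistance depends on the test. We could conclude that it resists at 31°C, but recommending it for this district might overstate its worth.

Kernel resistance can vanish at 35°C, where the fungus still makes abundant toxin. Heat probably weakens the host, though how many lines fail is unknown. Retest the inbred, its nearest rivals and the checks at 31°C and 35°C together, in triplicate and in two runs. Analyse log toxin for an inbred-by-temperature interaction, and choose parents that stay low at both.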